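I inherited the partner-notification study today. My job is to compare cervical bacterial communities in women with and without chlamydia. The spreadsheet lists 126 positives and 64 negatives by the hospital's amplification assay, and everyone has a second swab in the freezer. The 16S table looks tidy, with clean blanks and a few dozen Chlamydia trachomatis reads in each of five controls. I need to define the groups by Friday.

First I'll extract those five women's second swabs and run replicate chlamydia-specific qPCR, alongside blanks and controls without reads. Calling the reads cross-talk is tempting, but the hospital assay's better detection limit applies only to what its swab collected. With two-thirds of participants infected, even 95% sensitivity leaves about 9% of negatives infected, so five is plausible. I expect most to confirm, though the evidence is thin. If the comparison samples stay essentially negative, I'll move confirmed women into the infected group, keeping their old labels for a sensitivity analysis.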